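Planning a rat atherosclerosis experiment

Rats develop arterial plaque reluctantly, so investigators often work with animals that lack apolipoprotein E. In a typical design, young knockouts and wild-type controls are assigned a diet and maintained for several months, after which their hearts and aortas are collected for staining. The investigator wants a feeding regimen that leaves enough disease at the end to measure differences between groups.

Most people first reach for a Paigen diet with about 21% fat, 1.25% cholesterol and 0.5% cholic acid. That choice can kill the entire knockout group within two weeks, although wild-type rats eat it for months. Poor lipoprotein clearance probably causes acute overload, with pulmonary edema the apparent cause of death. Body weight and liver tests give no dependable warning.

Consider chow first, since it yields mild aortic root lesions by six months of age. If you need more, pilot a lower-fat or cholate-free diet in a few knockouts for at least four weeks. Inspect breathing and activity twice daily, and measure lipids at baseline, around day five and weekly. Withdraw the feed if lipids keep rising steeply, and euthanize rats with labored breathing. Necropsy casualties promptly, using Oil Red O on frozen sections, and reject any diet that produces edema or emboli.

The mortality evidence is limited to one laboratory's Sprague Dawley males, and experience elsewhere is mixed. Check your own line, and keep watching after the pilot ends.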